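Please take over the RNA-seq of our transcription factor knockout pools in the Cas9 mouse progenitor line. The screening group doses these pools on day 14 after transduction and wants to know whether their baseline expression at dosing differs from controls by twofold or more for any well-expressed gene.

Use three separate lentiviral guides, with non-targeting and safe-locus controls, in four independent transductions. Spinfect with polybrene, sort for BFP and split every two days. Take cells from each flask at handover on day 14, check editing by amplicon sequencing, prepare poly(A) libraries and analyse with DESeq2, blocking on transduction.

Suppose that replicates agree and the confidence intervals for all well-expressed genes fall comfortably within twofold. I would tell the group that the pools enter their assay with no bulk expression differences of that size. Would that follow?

For the statement to mislead, the pools being dosed would have to differ from controls in a way these libraries missed. One candidate is selection during the fortnight of culture. Cells lacking the factor could be outgrown by unedited cells or those with in-frame alleles, and survivors could compensate. Even a high editing rate would not prove loss of protein. That would undermine a claim that the factor regulates nothing, but the group is asking about the pools as they stand on day 14. Whatever selection or compensation has occurred is part of the material they receive, and the samples come from those same flasks at handover.

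A strong response in a small subpopulation could likewise vanish in the average, and an early response could have faded, though results on such fading in edited pools differ between labs. Neither contradicts a statement about bulk expression at dosing. Effects of spinfection, sorting and splitting are shared with the controls, while the safe-locus guide accounts for cutting. Low power is also an unconvincing objection, because the conclusion rests on intervals lying comfortably within twofold across four independent transductions, which is positive evidence that differences are small.

Normalization is the step that replicate agreement cannot check. DESeq2 would absorb a uniform change in messenger RNA per cell into its size factors. However, hiding a twofold shift would require nearly all well-expressed genes to move together, with none standing out, and nothing stated suggests a global amplifier or altered cell size. Baseline expression in this setting ordinarily means relative abundance. Poly(A) selection omits some transcripts, but that is also within the usual meaning of such a comparison.

The conclusion follows, and the group can be told as planned that the pools enter their assay with no bulk expression differences of twofold or more among well-expressed genes. The risk of misleading them appears low, and confidence is high, because the material, sampling time and effect size all match the question they asked.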